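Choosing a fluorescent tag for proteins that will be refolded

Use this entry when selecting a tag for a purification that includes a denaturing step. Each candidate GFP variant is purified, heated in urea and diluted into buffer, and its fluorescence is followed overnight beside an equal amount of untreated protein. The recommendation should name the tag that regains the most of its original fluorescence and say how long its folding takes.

Ranking by final signal can reward a stock for containing immature protein. Chromophores maturing after refolding can supply 10–20% of recovery even in unreduced samples, inflating both the yield and the apparent folding time.

1. Fit F = ΣAi[1 − exp(−ki·t)] with three free rates, because a two-term fit can blend maturation into slow folding. Expect k3 near 0.02 min⁻¹ for GFP, and drop it if unsupported.
2. Denature every candidate with 5 mM dithionite, dilute into aerated buffer, and fit one exponential for kmat. Borrowed values are unsafe because variants differ about tenfold.
3. Compare k3 with kmat, since agreement indicates maturation. Disagreement calls for checking aggregation or trapped intermediates. If kmat approaches k2, fix k3 at kmat and treat the ranking cautiously.
4. When they agree, rank by (A1 + A2)/Funtreated, because A3 was never part of the original fluorescence. Calculate folding fractions over A1 + A2, and allow about 3/k2 for folding.
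5. Check close decisions without oxygen, which should suppress A3, because matching rates are only indirect evidence.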